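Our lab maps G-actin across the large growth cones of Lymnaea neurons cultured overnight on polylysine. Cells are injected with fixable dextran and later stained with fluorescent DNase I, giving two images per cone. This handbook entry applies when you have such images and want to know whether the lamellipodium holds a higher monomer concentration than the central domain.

1. **Extract a sister dish alive, because DNase I also stains mitochondria and pointed ends.** Washing out monomer reveals their share. Apply 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol, osmotically matched, for 3–5 minutes. Wash once and fix.
2. **Fix the other dish before permeabilizing.** This retains total signal.
3. **Stain both with 5 µg/mL DNase I.** Image about a dozen cones each identically and subtract background, so intensities are comparable. Repeat across cultures.
4. **Calculate DNase I/dextran in fixed-first cones.** This removes thickness but leaves the unwanted binding.
5. **Divide each region's mean extracted DNase I by its fixed-first mean.** Leave dextran out, since extraction removes it.
6. **Report these fractions with your periphery-to-center ratio.** A larger central fraction means enrichment is probably understated, whereas a larger peripheral one casts doubt on it. Organelles make the first more likely, but support comes from one cell type, so rely on your own measurement.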